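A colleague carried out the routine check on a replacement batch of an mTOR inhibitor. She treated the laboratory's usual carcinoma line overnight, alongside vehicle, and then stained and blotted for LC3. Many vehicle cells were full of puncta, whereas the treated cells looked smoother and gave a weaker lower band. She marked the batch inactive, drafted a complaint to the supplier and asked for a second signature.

The usual rule passes a batch only if LC3 rises, and its flaw is that autophagy destroys LC3-II as well as making it. The level is roughly formation rate divided by clearance rate constant. In cells with high basal flux, which her vehicle slides suggest, active drug can speed clearance enough to lower both readouts within hours. Reduced formation or cell loss could look similar, so the complaint should wait for the following work.

1. Above all, find out what a trusted batch does at her dose and time, with the same medium and subconfluent density. The evidence for a fall rests on one line at a high dose, and other conditions may give a rise.

2. For each batch, prepare vehicle, drug, chloroquine at 40 µM, and drug plus chloroquine. Follow viability, since the combination can kill cells by 18 hours.

3. Fix in methanol, count at least 200 cells per condition, and record the percentage with more than 20 puncta.

4. Blot LC3-II against actin and phospho-S6 against total S6. Read phosphorylation in the samples without chloroquine, which can partly restore it.

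5. Set limits from treated-to-vehicle ratios in at least three independent reference runs, as there is no standard size of decrease.

6. If the reference clears LC3, pass the replacement when both LC3 readouts fall below vehicle and within those limits, chloroquine prevents the fall, and phospho-S6 is lost. In that case, an unchanged or higher signal means quarantine and retesting. Discard the run if the reference fails or chloroquine alone produces no accumulation.

To claim increased formation, she should compare LC3-II in the combination with chloroquine alone, because the punctate percentage saturates. A pass at a saturating dose shows activity only. Potency needs a dilution series read by phosphorylation.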